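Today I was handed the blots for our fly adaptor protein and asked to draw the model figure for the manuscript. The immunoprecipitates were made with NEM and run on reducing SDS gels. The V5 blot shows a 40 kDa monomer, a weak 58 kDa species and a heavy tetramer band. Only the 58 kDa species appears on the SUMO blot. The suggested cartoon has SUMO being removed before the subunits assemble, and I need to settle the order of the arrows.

That order depends on the tetramer lacking SUMO, and all I know is that the antibody did not bind it. This tetramer survives SDS, so it could be shielding SUMO while leaving V5 exposed. I need to see its subunits separately before I draw anything.

We already have modified monomer at 58 kDa, which could obscure whatever the tetramer releases. I will therefore isolate the tetramer first and keep some as an intact reference. The rest gets extended incubation in reducing 2× SDS loading buffer. I will try 5, 15, 30 and 60 minutes at 95°C, going cooler and longer if it degrades. I want the lightest treatment that moves nearly all the V5 signal into monomer.

Then I will probe both preparations for V5 and SUMO. If a doubly reactive band emerges near 58 kDa and a SUMO protease control confirms it, the tetramer contains SUMO and the cartoon needs rethinking. Masking is only thinly documented, so I should not assume that outcome. A blank after successful dissociation, with a working positive control, would fit the proposed order without proving it.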